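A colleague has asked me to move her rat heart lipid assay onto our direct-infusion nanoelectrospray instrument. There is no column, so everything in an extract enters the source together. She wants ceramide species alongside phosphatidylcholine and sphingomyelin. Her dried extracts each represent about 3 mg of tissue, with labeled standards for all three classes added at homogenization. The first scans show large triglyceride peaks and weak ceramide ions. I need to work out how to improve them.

Without chromatography, I need to take the fat out beforehand. Hexane against 95% methanol is the obvious choice, but its ceramide loss happens in the tube, so it will follow me to any instrument. Taking dry methanol as the reference, 5% water sacrifices upward of half the ceramide signal, with no chain length reliably protected. Using 2% sacrifices around a quarter and still gets rid of most triglyceride. Her two choline lipids stay in methanol either way.

I will therefore measure out methanol with 2% water and put 1 mL on each residue with 2 mL of hexane. Three 30-second vortexes and five minutes in the centrifuge come next. The lower phase gets dried under nitrogen at 30°C and taken up in less infusion solvent than before.

I have no figures for heart, so I will first try 0%, 2% and 5% water on triplicate pooled portions. Ion suppression will differ between the layers, so I must correct for response and dilution when comparing them. The driest condition that removes enough fat wins.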